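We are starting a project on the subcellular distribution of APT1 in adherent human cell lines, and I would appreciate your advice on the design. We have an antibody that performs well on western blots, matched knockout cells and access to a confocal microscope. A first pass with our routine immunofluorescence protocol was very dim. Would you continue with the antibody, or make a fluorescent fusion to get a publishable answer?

Stay with the antibody and change the sample preparation. Routine permeabilization can miss endogenous APT1 altogether, probably through epitope masking. A C-terminal fluorescent fusion tends to show Golgi and plasma membrane, whereas the native protein appears largely mitochondrial.

First, fix cells on glass (3% paraformaldehyde, 37°C, 20 minutes) and quench (50 mM ammonium chloride, 10 minutes), washing after each.

Next comes the decisive change. Omit permeabilization and incubate for half an hour in 5% SDS with 10 mM Tris base and 1 mM EDTA at pH 9.0. Heat the submerged coverslips for five minutes at 95°C. Once they cool, remove the SDS with three or more PBS washes, block overnight in 0.5% BSA, and stain for APT1 with TOM20 or GM130.

Because findings elsewhere are mixed, compare this with five minutes of 0.1% Triton in both parental and knockout cells. Accept only staining that the knockout lacks.

Finally, blot gradient-purified mitochondria. APT1 should enrich with TOM20 while tubulin and GM130 are depleted. Equal protein loading demonstrates enrichment but does not give the mitochondrial share.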